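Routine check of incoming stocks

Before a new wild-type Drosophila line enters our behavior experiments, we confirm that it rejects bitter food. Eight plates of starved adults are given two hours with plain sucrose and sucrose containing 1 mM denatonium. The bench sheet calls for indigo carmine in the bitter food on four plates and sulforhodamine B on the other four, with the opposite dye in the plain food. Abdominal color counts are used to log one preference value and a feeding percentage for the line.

Follow the bench sheet and average over both dye arrangements. A fixed arrangement is needed when a compound obscures a dye, as papaverine does with indigo carmine, hiding meals and exaggerating avoidance. This check uses denatonium, for which that problem was not reported, so the normal swap stands.

1. Use sulforhodamine B at 0.5 mg/mL and indigo carmine at 0.25 mg/mL, with four plates each way. Balancing the colors cancels dye preference.
2. Vary which side holds denatonium within each set, so that location does not bias the choice.
3. Divide colored flies by total flies on each plate, and log this as the feeding percentage. Calculate preference only where it reaches 50%, because a few feeders may be unrepresentative.
4. Subtract the number showing only the plain food's color from the number showing only the denatonium color. Divide by all colored flies, including purple ones. This makes rejection negative in either arrangement.
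5. Take the mean for each arrangement and log the average of the two, so that both count equally even if a plate was dropped.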